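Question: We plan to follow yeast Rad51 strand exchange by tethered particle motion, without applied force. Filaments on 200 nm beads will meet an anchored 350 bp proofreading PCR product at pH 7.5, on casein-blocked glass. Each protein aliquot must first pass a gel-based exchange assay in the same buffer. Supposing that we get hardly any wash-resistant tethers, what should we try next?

Best answer: Most people would blame dead protein, but your gel assay will already have excluded that.

I would look at the target, which is short, fixed to a surface and paired right to its ends. An incoming strand has to win its first base pairs from a resident partner, and targets like this can be far less productive in a bead assay than bulk results suggest, probably because there is nowhere easy to begin. Your PCR product offers the filament no unpaired bases, so you could end up judging Rad51 inefficient when the substrate is the limit.

For Rad51 this is only a suspicion. With E. coli RecA, short blunt targets almost never react in this assay at pH 7.5, and only about 5% of encounters succeed at pH 6.5. Single-stranded ends raise that to roughly 10–20%, with little protein-independent capture. Don't assume that either the yields or the benefit of lower pH will carry over.

Make a 350-nucleotide strand with a 5′ anchor, fully complementary to your invading strand. Anneal a 274-nucleotide outgoing strand to its middle, leaving 38 bases exposed at each end. Gel-purify the hybrid, since bare anchor strands could catch beads without exchange. Run it beside the blunt target, each with and without Rad51. If the ends are the obstacle, the tailed target should give more protein-dependent tethers. Then move the bead to the outgoing strand and look for release, to confirm displacement.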